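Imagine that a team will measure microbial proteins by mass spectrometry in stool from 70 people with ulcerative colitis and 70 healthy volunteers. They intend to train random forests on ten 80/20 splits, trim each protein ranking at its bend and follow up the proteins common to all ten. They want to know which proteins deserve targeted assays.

**What could go wrong with ranking by SHAP?**

In shotgun gut metagenomes, this selection rule leaves SHAP with fewer features than Gini importance, occasionally zero, despite comparable accuracy.

**Does that carry over to proteins?**

That is unproven, and even metagenomic results vary by laboratory. Using identical forests, the team should count each metric's unanimous proteins at its knee and at a shared list length.

**How should they select proteins?**

They should average Gini over 20 forests per split, cut at the knee and, unless the counts argue otherwise, assay the proteins surviving every split.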